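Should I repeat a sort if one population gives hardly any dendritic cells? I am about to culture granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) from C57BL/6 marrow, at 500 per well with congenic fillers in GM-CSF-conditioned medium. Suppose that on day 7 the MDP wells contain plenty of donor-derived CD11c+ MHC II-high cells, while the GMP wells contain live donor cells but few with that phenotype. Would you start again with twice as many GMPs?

No, keep those plates. That pattern is expected in your system, because MDPs reach their dendritic cell peak within a week and GMPs reach theirs after the second week. A productive GMP culture looks disappointing on day 7. Doubling the input does not remove the delay, and neither does waiting over a weekend.

Take the MDP wells now, and give the GMP wells about three weeks in total, swapping half their medium for fresh GM-CSF medium every three to four days. The very best day isn't pinned down, but day 21 is workable, so count them then.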